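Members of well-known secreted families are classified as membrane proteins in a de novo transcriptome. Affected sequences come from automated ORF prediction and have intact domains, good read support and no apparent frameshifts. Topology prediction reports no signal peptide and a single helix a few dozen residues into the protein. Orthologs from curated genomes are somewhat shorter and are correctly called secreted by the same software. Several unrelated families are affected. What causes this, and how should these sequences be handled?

The usual cause is a start site assigned too far upstream. Automated callers favour the longest ORF, extending to an earlier in-frame ATG or to the contig edge when no stop codon intervenes. The translated 5′ UTR displaces the real signal peptide, whose hydrophobic core is then scored as a transmembrane helix. Shorter orthologs and the same pattern across unrelated families strongly favour this explanation.

To confirm it, align each protein with several curated orthologs and look for a methionine near their shared start. Trim to that residue and rerun SignalP with Phobius or DeepTMHMM. A cleavable signal peptide of roughly 15 to 30 residues, with no remaining helix, supports the correction.

Across the dataset, test alternative methionines within the first 100 residues, prioritising ORFs flagged as 5′ partial. Accept changes supported by both homology and signal prediction, since trimming alone can make a true type II signal anchor appear cleavable. Keep the original coordinates, record each change, and repeat the secretome filters, including those for ER retention and GPI anchors, before recalculating expression totals.

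Where no suitable methionine exists, inspect 5′ read alignments and alternative isoforms for a retained intron or misjoin. An extension conserved in related species may be a real anchor and should be retained. Unresolved cases are best reported separately as probably secreted on the basis of homology.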